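A pharmacologist who sees a drug in plasma's albumin-sized fraction naturally assumes that albumin carries it. Yet a palmitate-linked oligonucleotide can remain in that fraction when albumin is absent, possibly held by scarcer proteins of similar size.

A structural biologist may likewise accept a four-subunit assembly because it leaves a sizing column on cue, although a compact or dissociating six-subunit assembly can emerge at the same point. Both have inferred identity from a position that different things can occupy.

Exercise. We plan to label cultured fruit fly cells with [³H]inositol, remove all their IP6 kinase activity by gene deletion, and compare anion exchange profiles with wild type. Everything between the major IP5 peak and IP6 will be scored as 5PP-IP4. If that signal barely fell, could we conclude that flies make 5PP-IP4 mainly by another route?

Solution. The scoring window resembles the size fraction, and 5PP-IP4 is its presumed occupant. Other occupants could sustain the signal after deletion, making the kinase seem unimportant.

In a human line, the 5PP-IP4 peak is largely kinase-dependent without any treatment, although complete knockout leaves an unidentified remnant. Meanwhile, an earlier peak of I(2,3,4,5,6)P5 or its enantiomer rises, so pooling hides the loss. For flies this is only a suspicion, but it blocks the conclusion until checked.

Run standards for both peaks, collect fine fractions, and integrate each separately. Normalize to lipid counts in at least three paired experiments. If flies behave similarly, the peaks should move in opposite directions. Estimate the kinase-dependent share as one minus the knockout-to-wild-type ratio at the 5PP-IP4 position, and leave any remnant unnamed pending a test such as digestion with a pyrophosphate-cleaving DIPP enzyme.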